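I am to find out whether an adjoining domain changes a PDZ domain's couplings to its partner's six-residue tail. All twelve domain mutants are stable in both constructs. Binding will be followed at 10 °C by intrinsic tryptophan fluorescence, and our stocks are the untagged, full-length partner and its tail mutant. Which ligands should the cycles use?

Unfolding is the obvious worry, but the mutants are stable. More interesting is that I will credit one component with a property of an entire complex. That becomes risky when another component is a substitute, since the result may depend on the substitution. With a minimal labeled peptide, strong couplings apparently due to a neighboring domain can vanish on lengthening it, even at similar affinity.

For that to mislead me, something must have been cut from the ligand or attached to it. These six residues sit in their whole natural protein, and there is no dye. I will run ordinary cycles on both constructs with the stocks we have, subtract isolated from multidomain couplings, and propagate the errors.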